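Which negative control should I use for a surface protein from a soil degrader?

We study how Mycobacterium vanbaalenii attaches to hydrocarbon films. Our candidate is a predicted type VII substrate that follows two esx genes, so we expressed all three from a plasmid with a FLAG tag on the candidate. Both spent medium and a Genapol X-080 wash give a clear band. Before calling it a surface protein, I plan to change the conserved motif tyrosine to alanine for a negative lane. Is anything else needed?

I would make a different construct first. Release into the medium and detergent extractability can have different requirements, so your tyrosine mutant could vanish from the medium yet give a full-strength Genapol band. If you called that band background, you would discard essentially your whole signal. Removing the accompanying esx pair can clear both fractions while the candidate is still made.

1. Delete both esx genes from your plasmid. Leave the promoter intact, along with the candidate's ribosome-binding site, coding region, motif and FLAG tag.
2. Grow the parent and deletion strains together, and blot whole cells, spent medium, Genapol extract and extracted pellet from each.
3. Check that the deletion strain makes enough protein for a blank extract to mean something. It need not accumulate extra, because blocked substrates often do not.
4. Probe a cytoplasmic protein to detect lysis. Also probe a native surface protein established for your species, to show that extraction and general export still work.
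5. Accept the control if FLAG is detectable in cells and missing from both medium and extract. If the extract stays positive, consider compensation by chromosomal esx copies, export that does not need the pair, or nonspecific extraction. Then test a mutant of the responsible secretion system.
6. Confirm exposure independently, for example by immunostaining intact bacteria, since extractable protein is not always accessible to antibodies.

Do not substitute a soluble versus insoluble split of the lysate, because that distribution can stay the same after the deletion.

Support for this approach is narrow and qualitative, so let your own fractions decide whether it holds in your organism. Changing both conserved motif residues is an unproven fix. Motif mutations do keep some substrates off the surface, however, and they remain reasonable when there is no associated pair or when detergent extraction has already validated them for that protein.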